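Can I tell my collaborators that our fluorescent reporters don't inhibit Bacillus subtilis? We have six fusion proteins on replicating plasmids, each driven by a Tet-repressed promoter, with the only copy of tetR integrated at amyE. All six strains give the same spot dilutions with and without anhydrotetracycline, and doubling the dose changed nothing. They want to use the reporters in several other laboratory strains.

**Accepted answer:** First see whether each plasmid transforms a strain without tetR. Even abundant inducer can leave some repression, so your spots may reflect doses of protein too low to hurt. Compare transformants per microgram with empty vector, using uninduced TetR cells to confirm DNA quality. A reproducible deficit of a hundredfold or more indicates inhibition despite healthy spots, but tenfold alone is unconvincing. Clear only reporters that also transform and grow normally without the repressor. These rough limits come from mycobacteria, so calibrate them in Bacillus with a known inhibitor and repeats.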